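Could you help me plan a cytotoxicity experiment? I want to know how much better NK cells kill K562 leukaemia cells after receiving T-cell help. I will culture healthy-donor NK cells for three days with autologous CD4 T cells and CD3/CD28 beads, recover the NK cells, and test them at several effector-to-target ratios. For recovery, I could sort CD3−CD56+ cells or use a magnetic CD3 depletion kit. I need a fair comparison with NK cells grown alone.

The most important change is how you recover the effectors. In this co-culture, a fraction of NK cells acquire CD3 from the T cells, and many stain dimly for CD4. A CD3-negative sort discards roughly 5–40% of them, so you would compare a selected part of one population with the whole of the other. Whether magnetic CD3 depletion also loses these cells is unsettled, so I would not build the experiment on it.

1. Before co-culture, stain all the NK cells with 5 µM CFSE for 10 minutes at room temperature, and wash.
2. Split them between wells with activated T cells and NK-only wells, and culture for three days.
3. Harvest and remove the activation beads. Stain a small aliquot for CD56, CD16 and CD3 for 30 minutes at 4 °C in the dark, to record the phenotype.
4. Add a viability dye to the rest and sort live, CFSE-positive singlets. Include the dimmer, divided cells, and use no CD3 or CD4 exclusion. Put the NK-only cells through the same sort.
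5. Count the sorted cells and set up matched effector-to-target ratios. Mark the K562 cells with a dye distinct from CFSE, and include target-only wells.
6. Calculate specific killing as 100 × (percent dead targets in the test well − percent dead alone) / (100 − percent dead alone).

If the sorter is unavailable, CD56 magnetic beads recover functional NK cells. Some T cells express CD56, so measure the purity of that fraction, which the CFSE makes easy.

Expect contact with the activated T cells to increase killing strongly. Don't try to enrich for helped cells by collecting the CD3-positive ones, since it is an open question whether they are the better killers. Use the entire live, CFSE-positive population from each condition as your effectors, and compare the two killing curves within each donor.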